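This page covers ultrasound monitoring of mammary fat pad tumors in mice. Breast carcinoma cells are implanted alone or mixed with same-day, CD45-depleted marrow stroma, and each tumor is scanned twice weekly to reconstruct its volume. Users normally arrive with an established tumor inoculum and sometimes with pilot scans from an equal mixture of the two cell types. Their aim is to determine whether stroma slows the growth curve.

1. Build the experiment around one stromal cell per ten tumor cells. Growth restraint can be obvious there, yet barely visible with equal numbers and absent with twice as much stroma as tumor.

2. If pilot curves overlap at a high ratio, cut the stroma first. Adding stroma or reducing tumor cells raises the ratio further, and better imaging cannot recover an effect that is absent.

3. Hold the inoculum constant and run ratios of 0, 0.1, 1, and 2, with roughly twelve mice each. The dose pattern rests on limited melanoma evidence and other labs report mixed outcomes, so check it in your line. Consider 0.03 too, because the optimum is unknown.

4. Specify volume at about two weeks as the main readout, and weigh the excised tumors. This prevents choosing a flattering scan afterward.

5. Include a matching number of CD45-positive cells at 0.1, to show whether any added cells would do the same.

6. Repeat the best ratio independently, and report doses with any negative finding, since it applies only to them.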